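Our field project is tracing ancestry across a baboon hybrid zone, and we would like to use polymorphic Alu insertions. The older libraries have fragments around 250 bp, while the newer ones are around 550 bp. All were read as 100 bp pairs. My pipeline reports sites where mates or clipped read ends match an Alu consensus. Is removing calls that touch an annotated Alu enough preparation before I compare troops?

These calls arise when one piece of DNA sequence maps uniquely and its partner looks like Alu. A new insertion does that, but so can an ordinary fragment extending into a reference Alu. If its length is atypical, the caller may place an insertion hundreds of bases away, beyond your overlap filter. Reads from 7SL RNA genes and pseudogenes also qualify, since Alu evolved from 7SL.

Start by removing all candidates within 200 bp of features named 7SLRNA. Look under srpRNA, because your Alu track omits them.

Next, measure an upper-percentile fragment length for each library and remove pair-only calls within that distance of any reference Alu. Your newer libraries will need more padding, so compare troops over regions callable in both sets. Demand two supporting fragments from each direction, and don't mask unrelated repeats.

Long split reads with unique anchors can skip the wide mask, since mate spacing is irrelevant to them. Yours are short, so amplify some split calls beside reference Alus first, and retain a narrow mask if artifacts persist. The widths have limited backing, so check that call density has reached background at each mask's edge.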